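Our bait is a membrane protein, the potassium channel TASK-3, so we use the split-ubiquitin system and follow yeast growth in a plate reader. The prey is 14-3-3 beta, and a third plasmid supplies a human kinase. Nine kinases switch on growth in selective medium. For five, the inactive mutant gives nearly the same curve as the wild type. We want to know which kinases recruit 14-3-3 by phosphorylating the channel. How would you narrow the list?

Keep those five in play, and let active and dead kinase comparisons in mammalian cells decide. Split ubiquitin responds to proximity, just as a nuclear two-hybrid reporter does. A kinase that touches both the channel and 14-3-3 may release enough transcription factor for full growth, leaving any additional effect of phosphorylation invisible. Measuring the curves more precisely will not resolve that.

1. Rerun all nine beside their dead mutants and empty-prey controls. Remove those that fail to repeat or grow without prey. Where the mutant works, enter "activity not required in yeast; phosphorylation undetermined".
2. Test whether each active and dead kinase co-immunoprecipitates with 14-3-3 beta. Association supports a possible bridge, but is no reason for rejection.
3. For every surviving hit, express tagged channel in mammalian cells alongside active kinase, dead kinase or empty vector. Verify comparable expression, since a scarce mutant would exaggerate the role of catalysis. Immunoprecipitate the channel and calculate phosphoprotein stain signal divided by total channel protein signal.
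4. Incubate equivalent detergent lysates with immobilized recombinant 14-3-3 beta. Calculate bound channel divided by input channel.
5. Select kinases whose active form exceeds both controls on both measures, beyond the variation between replicates. Apply this rule regardless of the growth curves. Describe negatives as "not detected", since one new phosphate can be lost among existing ones.
6. Titrate active and dead kinase in a functional assay, such as channel delivery to the cell surface. Begin with candidates that required catalysis in yeast and do not bind the prey, as they are simplest to interpret.

The evidence for this masking is thin, and bridging is an inferred explanation, so compare your own yeast and cell results to see whether it matters here. You will finish with candidates. Assigning a site takes a non-phosphorylatable channel mutant, showing direct action takes purified proteins, and establishing physiological relevance takes perturbation of the endogenous kinase.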